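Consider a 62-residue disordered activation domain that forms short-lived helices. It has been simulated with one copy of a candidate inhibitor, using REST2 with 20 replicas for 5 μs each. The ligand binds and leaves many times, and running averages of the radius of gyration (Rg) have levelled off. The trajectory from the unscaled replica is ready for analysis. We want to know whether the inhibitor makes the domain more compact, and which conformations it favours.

Answering this requires a second simulation, of the domain alone (apo). Frames in which the ligand has drifted away seem to offer a free control, but they can be about 1 Å more expanded than true apo, even when convergence checks pass. That offset can supply the whole of an apparent compaction. One proposed reason is that the ligand captures compact conformations and leaves a poorly sampled, extended remainder.

First, run the apo system with the same force field, box and temperature ladder, for about 5 μs per replica. Until it exists, you can describe how bound and unbound frames differ, but the inhibitor's effect is undetermined.

Second, label each frame of the unscaled replica as bound if any ligand heavy atom is within about 6 Å of a protein heavy atom.

Third, calculate ΔRg = Rg(bound) − Rg(apo). Obtain each mean's error by blocking, and combine them as √(σ²bound + σ²apo). A difference within this error means no detectable change in mean size. Comparing all frames with apo gives the net effect at the simulated concentration.

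Fourth, report Rg(unbound) − Rg(apo). If this rivals the gap between bound and unbound frames, that gap is no evidence of compaction. The offset has been examined in few systems, and its size and sign may vary, so use independent repeats to see whether yours persists.

Fifth, measure helicity, because compact helical states can gain population while mean Rg stays still. Sum over six-residue windows to obtain Sα = Σ(1 − x⁸)/(1 − x¹²), where x is the window's RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for apo and bound ensembles.

Finally, define a compact helical state, with an Sα threshold just above the main apo minimum and an Rg threshold around the compact basin. Compare its populations, with errors, and vary both thresholds. Any shift remains a force-field prediction until tested experimentally.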